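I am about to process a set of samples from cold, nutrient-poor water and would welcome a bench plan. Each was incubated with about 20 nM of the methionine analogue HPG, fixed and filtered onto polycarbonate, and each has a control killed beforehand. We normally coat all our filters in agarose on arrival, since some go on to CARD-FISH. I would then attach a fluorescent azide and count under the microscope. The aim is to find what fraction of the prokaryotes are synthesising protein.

The agarose coating on arrival is what stands out. Your cells will carry very little HPG, and embedding before the click reaction roughly doubles the background, possibly by retaining dye. Faint cells then get scored as inactive. The dye matters just as much: expect ordinary azide to miss about half the cells revealed by picolyl azide, which chelates copper and reacts more efficiently. Extra copper or ordinary azide will not close that gap.

1. Leave the filters uncoated and cut wedges from samples and killed controls. Fixed cells appear not to need enzymatic permeabilisation for clicking.
2. Give each wedge 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide, for 30 minutes at room temperature in the dark.
3. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
4. Now embed the wedges destined for CARD-FISH in 0.1% low-melting agarose, permeabilise and hybridise.
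5. Where signals are weak, place the wedge cell-side down on a slide thinly coated with 3% gelatine, let it dry and peel it away. This cuts background to about a third. Compare recovery with initial counts and examine the peeled membrane, bearing in mind that fragments can inflate totals by a tenth to a fifth.
6. Image at least 800 DAPI-stained cells per replicate at a single long exposure, starting near two seconds and checking for saturation. Accept only HPG signals that coincide with DAPI, using a threshold that fewer than 2% of killed cells pass.
7. Divide positive cells by DAPI cells for the active fraction. Activity per cell is mean grey value × signal area / incubation hours.

These gains rest on limited replication, and the complete sequence with CARD-FISH is unvalidated. Try it on spare wedges first, checking that both cells and signal survive.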